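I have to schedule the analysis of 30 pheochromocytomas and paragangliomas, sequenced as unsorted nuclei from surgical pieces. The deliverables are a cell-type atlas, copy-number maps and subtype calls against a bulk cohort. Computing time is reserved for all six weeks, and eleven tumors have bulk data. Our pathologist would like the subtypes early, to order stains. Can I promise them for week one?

The cluster queue is what normally wrecks a timetable, but our reservation covers that.

An early delivery would mean classifying each sample before knowing what it is made of. When a preparation changes the balance of a mixture, its overall signal can match the wrong standard, with nothing in the label to show it. Normal cells can range from almost none to about three quarters of the nuclei in these tumors. A quick sum could send the heavily admixed ones toward stromal or immune-rich references, probably because recovered nuclei misrepresent shares of bulk RNA. We'd then order the wrong stains.

Subtyping must therefore follow annotation, because the primary profiles should come from neoplastic nuclei alone, even for a bulk reference. Weeks one and two go to markers and inferred copy number. In week three I'll sum raw neoplastic counts, build all-nuclei comparators, and normalize, correct and project both sets. Since other groups get mixed results, week four is for testing both against the eleven bulk partners and resampling tumors with few neoplastic nuclei. I'll promise calls for the end of that week, with unstable ones left unassigned.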